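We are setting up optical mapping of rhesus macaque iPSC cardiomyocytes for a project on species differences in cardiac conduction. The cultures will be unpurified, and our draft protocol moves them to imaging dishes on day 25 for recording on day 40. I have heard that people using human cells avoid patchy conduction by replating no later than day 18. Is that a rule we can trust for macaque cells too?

It is a sensible starting point, though applying it to macaque cells is an extrapolation. Unpurified human m34Sk3 cultures replated from day 21 onward form clustered sheets that conduct slowly and unevenly, even after ten or more days of rest. Replating by day 18 prevents this. Support in a second human line, iSMA6L, is thinner, and your cells could have a different cutoff or none.

You should find out, since a handling defect could otherwise pass for a species difference. Divide sister wells into three sets. Replate one around day 15, provided coordinated beating has started, and another on day 25, matching viable density and dissociation method. Leave the third in its original wells. On day 40, map all three at 60 and 100 beats per minute, comparing speed, wavefront continuity and whether each stimulus produces a beat.

Retain your draft schedule only if the day 25 sheets are uniform and match the early ones for speed. Meanwhile, plan the project around a day 15 transfer, with all further ageing in the imaging dishes.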